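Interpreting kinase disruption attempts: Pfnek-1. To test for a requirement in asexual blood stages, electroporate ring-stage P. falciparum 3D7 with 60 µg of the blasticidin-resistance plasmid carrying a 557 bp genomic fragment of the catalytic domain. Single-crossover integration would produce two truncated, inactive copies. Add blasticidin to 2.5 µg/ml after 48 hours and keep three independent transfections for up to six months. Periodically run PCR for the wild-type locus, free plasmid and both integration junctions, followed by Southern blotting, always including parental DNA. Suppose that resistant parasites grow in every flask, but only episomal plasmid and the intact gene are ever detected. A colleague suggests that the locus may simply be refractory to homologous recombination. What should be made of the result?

Single-crossover disruption was established in cultured P. falciparum blood stages, using dispensable genes. It relies on a haploid genome, homologous integration and enough growth of the disruptants for them to be detected. Ring-stage 3D7 supplies the first two, and the recovered episomes show that delivery and selection worked.

A refractory locus is possible, but recombination would have to be almost absent across three cultures and six months. A 557 bp fragment is fairly short and lowers efficiency, yet fragments of this size do integrate, and nothing given suggests that this locus is unusually inaccessible. The more substantial concern is that episomes already confer resistance, so viable but slow-growing disruptants could remain undetectably rare. Repeated junction PCR reduces that risk without separating lethality from a severe growth defect.

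The likeliest reading is that Pfnek-1 is essential, or very important, for asexual growth, although failed disruption is indirect evidence. The colleague's alternative can be tested with a function-preserving 3′ tagging construct of similar homology length, or by repeating the disruption with a complementing copy present. Integration is the expected outcome and would show that the locus is accessible. Conditional depletion or excision would then establish the requirement directly.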